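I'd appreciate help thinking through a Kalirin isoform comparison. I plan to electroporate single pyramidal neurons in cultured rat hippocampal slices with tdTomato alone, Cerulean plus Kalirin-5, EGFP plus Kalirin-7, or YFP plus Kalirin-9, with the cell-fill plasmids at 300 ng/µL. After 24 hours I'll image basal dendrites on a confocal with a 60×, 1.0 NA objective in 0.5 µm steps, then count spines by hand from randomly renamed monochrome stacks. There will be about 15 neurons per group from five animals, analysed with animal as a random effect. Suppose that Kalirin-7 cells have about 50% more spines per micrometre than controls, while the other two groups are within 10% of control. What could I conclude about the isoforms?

What we count is protrusions bright and distinct enough to see, and each isoform comes with its own fluorophore. So if Kalirin did nothing, could colour produce this pattern? We would have to miss a third of the spines with tdTomato that we see with EGFP. At this aperture, lateral resolution is roughly 0.31 µm for green and 0.35 µm for red, and tdTomato is a very bright fill. That might change a few borderline calls, but hardly one in three. Neither soluble protein is likely to alter real spine number that much in a day, so we would expect similar counts.

Could we be hiding an effect in the other groups? Cerulean is dimmer and could lose some thin spines, but masking a 50% increase again needs roughly a third to disappear, which is unlikely in well-filled dendrites. The fill also doesn't measure Kalirin abundance, although co-electroporated plasmids usually express together.

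We can conclude that the Kalirin-7 construct raises basal spine density by about 50% at 24 hours, while the Kalirin-5 and Kalirin-9 constructs produce no comparable increase under these conditions. Smaller or later effects remain possible, and we would need expression measurements to compare potency per molecule.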